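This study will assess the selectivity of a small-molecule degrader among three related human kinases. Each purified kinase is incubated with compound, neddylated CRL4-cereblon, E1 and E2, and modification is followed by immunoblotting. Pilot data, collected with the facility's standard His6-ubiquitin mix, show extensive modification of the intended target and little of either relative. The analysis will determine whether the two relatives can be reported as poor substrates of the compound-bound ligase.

**Primary analysis.** Selectivity will be judged only from reactions containing untagged ubiquitin. The His6 tag can depress modification in a substrate-dependent way, so a shared mix and a responsive intended target could give a false appearance of selectivity. We will sample at 0, 2, 5, 15, 45 and 90 minutes and quantify each unmodified kinase band, U, below saturation. Kinases will be ordered by the initial slope of 1 − U(t)/U(0), after subtraction of the ligase-free slope. Ladder intensities will not be compared across antibodies.

**Reassessment of the pilot.** Before interpreting either weak result, we will test every kinase with both ubiquitins at matched concentrations, with compound and enzymes held constant. Selective recovery of a relative will mark the pilot as biased. Comparable improvement throughout will suggest a general defect in the tagged reagent. Absence of improvement will prompt checks of E2 choice, folding and recruitment to the ligase.

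**Limitations.** The tag effect has only narrow, qualitative support and is not established for this ligase. Selectivity in cells will require separate measurement.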